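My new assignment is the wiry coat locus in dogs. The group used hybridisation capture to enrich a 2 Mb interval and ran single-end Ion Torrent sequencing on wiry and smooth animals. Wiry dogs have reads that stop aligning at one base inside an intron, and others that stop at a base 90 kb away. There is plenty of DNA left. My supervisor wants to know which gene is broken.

It is tempting to name the gene with the intronic pile, but what do I really know about where those molecules came from? Baits pull down similar sequence as well as their targets. If wiry dogs have a stretch that the assembly lacks, its reads could land on a little repeat in a normal intron and be cut off where the likeness runs out. I'd see the same base every time, in wiry dogs only. Deeper capture would just repeat the picture, and I have no mates to help.

I'll search both halves of the reads against the genome for clues, but the answer has to come from the original genomic DNA. I need a long-range amplicon across each site, from homozygous wiry and smooth dogs, with primers in clean flanks and generous extension time. Those go for long-read sequencing.

Whatever allele turns up, I'll polish it, patch it into the reference and rerun the alignment. If editing one site also clears the other, the second pile was misplaced reads. If a pile stays, I'll suspect my consensus or an additional variant. For now, my supervisor hears only that coat-associated clipped reads map to two places.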